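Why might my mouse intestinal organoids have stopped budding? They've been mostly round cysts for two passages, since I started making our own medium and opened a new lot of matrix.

Too much Wnt activity in your homemade medium is my first suspect, since it keeps organoids cystic. In order, I'd check:

1. Does it contain Wnt3a, L-WRN conditioned medium or CHIR99021? For small intestine, switch to 50 ng/mL EGF, 100 ng/mL Noggin and 500 ng/mL R-spondin 1, omitting PGE2 and forskolin too. Colon organoids need Wnt and are often round anyway.
2. Are the domes soft or spreading? Match the old lot's protein concentration and use at least 70% matrix.
3. Are the cysts small and slow-growing? That suggests weak R-spondin or Noggin, so replace those stocks.

Split one culture between your previous and homemade media, each in new and proven matrix. Buds should return within a passage or two, identifying the culprit. If none recover, thaw an earlier vial.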